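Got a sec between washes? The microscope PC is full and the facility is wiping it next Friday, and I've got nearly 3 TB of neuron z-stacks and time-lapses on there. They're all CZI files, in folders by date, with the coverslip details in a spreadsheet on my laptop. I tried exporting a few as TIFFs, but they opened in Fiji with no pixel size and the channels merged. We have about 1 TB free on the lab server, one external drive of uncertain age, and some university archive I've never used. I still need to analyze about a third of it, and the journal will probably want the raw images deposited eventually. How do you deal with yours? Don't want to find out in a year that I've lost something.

Keep the original CZIs and skip the TIFFs. They hold the metadata, open in Fiji through Bio-Formats, and are accepted by the BioImage Archive.

Request university archive space today for everything, and buy a 4 to 6 TB drive for a second full copy. If the archive can't be ready by Wednesday, buy two. Treat the old drive as a spare, and put the unanalyzed third on the server as space allows.

Start copying as soon as possible, allowing a night per drive and longer over the network. Use TeraCopy with verification on, or another checksum tool. Keep the folder names, add file paths to your spreadsheet, and store it with each copy.

Before the wipe, compare file counts and open a few large time-lapses from both copies.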